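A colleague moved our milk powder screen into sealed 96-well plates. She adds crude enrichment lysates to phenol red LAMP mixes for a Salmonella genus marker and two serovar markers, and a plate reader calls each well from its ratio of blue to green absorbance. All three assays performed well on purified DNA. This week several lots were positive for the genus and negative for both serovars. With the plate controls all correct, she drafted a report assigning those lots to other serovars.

The serovar negatives need confirmation before that report goes out. The reader measures colour precisely, but phenol red still changes only when amplification releases enough acid. A weak reaction in milk lysate can make DNA while its absorbance ratio stays in the negative range. This can affect one primer set and spare its neighbours, so the genus result, strong controls and purified DNA performance cannot exclude it.

The most useful action is to retest the genus-positive lysates for both serovars by qPCR or buffered LAMP. Until then, enter each as "not detected by colour, unconfirmed". Next, establish which assays can stand alone.

1. For each marker, inoculate replicate portions of target-free powder with 1, 10, 100, 1,000 and 10,000 CFU of a suitable control strain. Use the routine enrichment and lysis.
2. Collect the reader's calls, run the contents of those wells on a gel, and test the same lysates by qPCR. Unseal plates well away from where reactions are prepared.
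3. Treat a ladder from a negative well as a failure of the readout. If only qPCR detects the target, suspect poorer amplification. A blank gel alone does not settle absence.
4. Flag every marker with a worse limit by absorbance, looking especially hard at slow primer sets.
5. For flagged markers, try a longer incubation and titrate the indicator on weak positives. Dye amounts established for xylenol orange may not suit phenol red. Neither adjustment is certain to help, so repeat the comparison and the negative controls afterwards.
6. On routine samples, divide the number positive by both methods by all qPCR positives, and give a confidence interval for each marker. Agreement on a handful of positives cannot establish equivalence.

The size of any loss in milk powder is unknown until this is done. Markers that match qPCR can then be reported directly from the reader, while flagged ones keep their confirmation step.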